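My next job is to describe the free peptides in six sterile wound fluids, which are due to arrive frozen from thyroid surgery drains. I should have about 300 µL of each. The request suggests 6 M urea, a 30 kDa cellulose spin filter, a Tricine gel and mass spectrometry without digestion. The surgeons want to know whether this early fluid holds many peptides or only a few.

If I follow the request literally, I'll probably see a few bands and be tempted to answer "only a few". But that is how acute wound fluid looks in urea alone. With RapiGest added, both the gel and the identification list get richer. Release from retained proteins is one possible reason, though I don't need to settle that to pick a buffer.

I have enough for two full preparations each, with 100 µL spare. Each gets 100 µL of fluid and 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, with RapiGest ending up at 0.05%. I'll allow 30 minutes on the bench, then 30 minutes at 14,000 g on a rinsed filter, and pool the filtrate with a 100 µL buffer wash. Part goes to the silver-stained gel, and part gets acidified and StageTip-desalted for LC-MS/MS.

I won't spend scarce fluid on urea-only runs. If someone sends me a faint lane made that way, I'll re-extract before answering. I'm ordering RapiGest today.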